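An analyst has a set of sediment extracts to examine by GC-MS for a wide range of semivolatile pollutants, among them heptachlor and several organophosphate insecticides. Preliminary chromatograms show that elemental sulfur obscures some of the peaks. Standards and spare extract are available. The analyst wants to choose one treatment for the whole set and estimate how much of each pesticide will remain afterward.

1. Most people would first try tetrabutylammonium sulfite to avoid copper damage. What does that overlook?

The severe losses concern powdered copper. Coarse granules are simpler than sulfite and at least as gentle overall.

2. How should granules be used?

Treat 10–40 mesh copper with concentrated hydrochloric acid, then triple-rinse successively with ultrapure water, methanol and dichloromethane. Add until discoloration stops, and refrigerate overnight.

3. What recovery is plausible?

Nearly 90% should survive in solvent. Performance in sediment extracts is unestablished, so verify it with a spike and check that the sulfur disappears.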